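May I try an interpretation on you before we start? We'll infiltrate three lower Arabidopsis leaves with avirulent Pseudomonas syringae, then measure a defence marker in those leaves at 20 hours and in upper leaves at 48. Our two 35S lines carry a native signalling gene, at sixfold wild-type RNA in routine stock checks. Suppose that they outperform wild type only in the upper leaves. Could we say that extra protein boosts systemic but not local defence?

You would be comparing an effect at two sites while assuming an equal dose at both, although only one is directly exposed to the treatment. Wherever exposure can alter the dose, a difference in supply can pass for a difference in function.

Your stock checks describe neither site during the experiment. Output from 35S can weaken in infiltrated leaves while appearing normal in the veins of distant ones. Support for that pattern is slim, and other labs find unchanged or greater local output, a discrepancy that remains unexplained. Separately, infection can induce a native gene until the transcript advantage disappears. If your lines lost their lead only in the lower leaves, you could get exactly the result you describe from a protein that works equally well in both places.

You can draw that conclusion only after verifying overexpression at each site when you read the marker. Split the infiltrated leaves at 20 hours and the upper leaves at 48, keeping them separate. Do this for wild type and both lines, with matched mocks and an untreated baseline. Quantify RNA and protein with assays that see native and transgenic products, normalised to references that stay constant under infection. Compare each line with its mock, then with the corresponding leaves of infected wild type. Your interpretation is supported if excess protein persists at both sites while the marker improves only in the upper leaves.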